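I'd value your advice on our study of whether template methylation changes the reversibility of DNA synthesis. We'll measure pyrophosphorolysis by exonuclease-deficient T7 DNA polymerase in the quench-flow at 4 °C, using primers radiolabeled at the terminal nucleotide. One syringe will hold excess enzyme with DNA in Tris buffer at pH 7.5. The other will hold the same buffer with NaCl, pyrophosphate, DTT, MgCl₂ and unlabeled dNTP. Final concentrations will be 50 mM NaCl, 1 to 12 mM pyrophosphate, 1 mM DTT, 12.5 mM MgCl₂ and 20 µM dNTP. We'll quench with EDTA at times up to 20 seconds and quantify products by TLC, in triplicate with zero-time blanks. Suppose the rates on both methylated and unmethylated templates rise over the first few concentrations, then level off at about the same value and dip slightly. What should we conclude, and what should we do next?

That pattern would not yet show that methylation leaves reversibility unchanged. It resembles saturation, but simple saturation does not dip, and a shared ceiling could be set by the solution.

Look at what sits in the second syringe. With equal-volume mixing, it holds 25 mM magnesium and 2 to 24 mM pyrophosphate for as long as loading and the run take. Magnesium pyrophosphate is poorly soluble, so there is a substantial risk that it precipitates before meeting the enzyme. Beyond that point, adding pyrophosphate would make more solid and remove magnesium, giving both templates a similar plateau followed by a decline. Fine precipitate could escape notice, and triplicates and zero-time blanks would not reveal it. I think this is the likeliest explanation, although the curves alone cannot prove it.

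Even without a solid, 12 mM pyrophosphate would bind much of the 12.5 mM magnesium, which could contribute to the dip. Real substrate inhibition or a shared slow enzyme step also remains possible. Reincorporation of released label is less plausible, since the unlabeled dNTP should greatly dilute it. Residual exonuclease would yield a monophosphate that TLC separates from your triphosphate product, and excess enzyme makes DNA binding an unlikely limit.

Hold off on reporting a maximal rate or pyrophosphate affinity. First, make up the second-syringe mixtures across the series, hold them at 4 °C for the length of a normal run, spin them and look for pellets. Then repeat low, middle and high concentrations on both templates with the MgCl₂ moved to the enzyme syringe, keeping final concentrations the same, so that it meets pyrophosphate only at mixing. Your zero-time blanks will show whether the primer survives that preincubation. If rates climb past the old plateau, it was an artifact, and the templates need comparing afresh. If the plateau persists, saturation becomes more credible, but only over concentrations that stay clear for the 20 seconds after mixing.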